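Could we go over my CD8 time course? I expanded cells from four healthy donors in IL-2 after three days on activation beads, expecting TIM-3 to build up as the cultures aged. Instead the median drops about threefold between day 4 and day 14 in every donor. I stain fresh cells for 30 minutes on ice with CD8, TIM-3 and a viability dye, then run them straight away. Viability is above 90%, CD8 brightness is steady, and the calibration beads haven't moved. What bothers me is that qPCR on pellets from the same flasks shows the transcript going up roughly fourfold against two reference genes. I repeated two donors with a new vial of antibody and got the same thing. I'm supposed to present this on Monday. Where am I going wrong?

You may not be going wrong anywhere. Your stain measures surface TIM-3, which can fall while transcript rises, and your controls make a technical fault unlikely. I'd consider three explanations:

1. Intracellular TIM-3 is my best bet. Late effectors grown in IL-2 can hold much of it inside, so total protein may be rising as you expected. To check, surface stain, fix and permeabilise two aliquots per timepoint, then restain one with the same conjugate for total TIM-3. Use a fixable viability dye and TIM-3-negative cells for background, and check that your clone tolerates fixation. Confirm with a western on whole-cell lysates.
2. TIM-3 may be shed, because ADAM10 and ADAM17 cleave it. Measure soluble TIM-3 by ELISA after 24 hours in fresh medium at equal cell density. Also treat late cultures overnight with a metalloprotease inhibitor, such as 10 µM batimastat, against vehicle. More surface signal with less soluble protein would support shedding.
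3. The qPCR rise may be inflated, because day 4 blasts are rich in RNA and both reference genes can fall as cells quieten. Check raw Ct values against cell input, and forward scatter, since shrinking cells also carry less protein.

If none fits, try a second antibody clone.

Before Monday, check the Ct values and histograms, including percent positive, and run the western if you have spare pellets, or the ELISA if you only saved supernatants. Plot both readouts by donor and say that surface TIM-3 falls while relative transcript rises, with surface versus total protein as your next test. Mention that day 4 is just after bead stimulation, so your surface baseline is probably already high.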